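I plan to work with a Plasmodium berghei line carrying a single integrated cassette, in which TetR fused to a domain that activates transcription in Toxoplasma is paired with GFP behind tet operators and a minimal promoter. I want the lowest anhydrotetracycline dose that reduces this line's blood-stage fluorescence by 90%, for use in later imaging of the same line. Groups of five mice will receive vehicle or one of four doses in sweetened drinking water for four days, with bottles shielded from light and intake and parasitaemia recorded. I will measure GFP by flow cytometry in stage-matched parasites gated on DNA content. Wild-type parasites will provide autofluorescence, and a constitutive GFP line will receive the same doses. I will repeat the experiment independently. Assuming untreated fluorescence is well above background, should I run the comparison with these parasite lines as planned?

A domain that activates transcription in Toxoplasma need not work well in Plasmodium, so bright parasites do not prove that the TetR fusion is driving GFP. Some signal could come from the minimal promoter or from sequences near the integration site. Anhydrotetracycline would release TetR from the operators without removing that contribution, and if it exceeds a tenth of the total, no dose will give me a 90% reduction.

Would that mislead me? It would appear as a flat response or a plateau short of the target, and I would correctly conclude that none of these doses suits my imaging. A line lacking the activation domain could help explain the failure, but making one would not change the dose I choose. I am calibrating the very line I will use, and the titration directly measures how much of its fluorescence can be switched off.

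A false reduction would be more damaging. Tetracyclines can harm the apicoplast and slow growth, leaving parasites dimmer or shifting the population towards younger stages. Stage matching deals with the latter, while parasitaemia and the constitutive GFP line at identical doses should reveal general toxicity. Gating on DNA keeps parasites in the analysis after they go dark, and wild-type parasites give me the background to subtract. With a strong untreated signal, I should be able to resolve the remaining tenth.

GFP is stable, but four days covers about four asexual cycles, each diluting existing protein among many daughters. Carryover should therefore be small. Shielded bottles limit drug breakdown, and the intake records will show whether mice avoid the higher concentrations. My answer will apply to this route and duration, which I can keep for imaging.

I will run the comparison with these lines as planned, reading the first experiment before committing mice to the repeat. I am unsure whether this cassette can reach 90% suppression, but confident that the design will identify the lowest tested dose that does, or show that none does.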